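Mouse cerebellar interneurons given a viral calcium indicator shine within days, yet can degenerate, for unknown reasons, before the customary three-week wait ends. I also read that deleting an inhibitory receptor subunit can slowly kill hypothalamic neurons, probably through overexcitation, so later obesity credited to signalling may reflect a lesion. Both schedules can outlast their cells.

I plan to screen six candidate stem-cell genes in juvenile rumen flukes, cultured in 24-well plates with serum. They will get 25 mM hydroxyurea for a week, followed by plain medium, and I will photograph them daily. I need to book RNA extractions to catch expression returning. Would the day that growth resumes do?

I am scheduling around cells whose endurance I haven't established. Damage accumulates during exposure, so a late sample may describe what was lost. Here the dividing stem cells, or neoblasts, are the vulnerable neurons, and I could discard their genes for failing to return. Sampling earlier, which rescues the imaging, won't help when recovery is the measurement.

Juvenile liver flukes given this regimen are growing three days after washout, while nuclei labelled with the DNA-synthesis marker EdU stay scarce. The arrest cannot be assumed reversible, and neoblast transcripts should stay low. For rumen flukes that is only a suspicion. I'll first try milder exposures and longer washouts, with 24-hour EdU pulses and age-matched controls. I'll book rebound extractions only for a dose and day at which labelling demonstrably returns.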